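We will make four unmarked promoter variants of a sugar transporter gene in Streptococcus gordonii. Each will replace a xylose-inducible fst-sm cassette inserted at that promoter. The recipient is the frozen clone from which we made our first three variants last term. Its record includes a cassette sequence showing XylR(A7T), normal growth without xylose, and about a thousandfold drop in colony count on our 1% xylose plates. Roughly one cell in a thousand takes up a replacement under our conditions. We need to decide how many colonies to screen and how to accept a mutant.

We will use the existing clone and run the usual small screen.

A comparison of cassette variants is needed when a cassette enters a new species, strain, or locus, or when its exact allele is unknown. Variants that behave alike in one host can differ a thousandfold in a relative. In S. gordonii, for example, XylR(A7T) can select well while XylR(A7S) does essentially nothing. Here, however, the recipient is the same sequenced clone in which selection was measured, and the cassette has not moved. Its recorded performance applies directly.

1. We will revive the clone from the freezer and grow it without xylose, so that we do not enrich for cells that escape selection.

2. We will transform separate portions with each replacement fragment and carry one portion through without DNA. After the usual recovery, all will be plated on 1% xylose.

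3. We will compare each transformation with the no-DNA control, which shows the background of survivors that still carry the cassette. At our frequencies, we expect about twice as many colonies with DNA as without it.

4. We will size the screen from the correct fraction, p = f/(f + 1/R), where f is the replacement frequency and R is the fold drop in count on xylose. With f = 0.001 and R = 1,000, p is about one half. A 95% chance of at least one hit requires ln(0.05)/ln(1 − p) colonies, which rounds up to five per variant.

5. We will streak those colonies to purity, confirm loss of the cassette's marker, and sequence the promoter. A clone will be accepted when the marker is gone and the sequence matches the design.

6. We will check any resulting phenotype by complementation, to rule out a secondary mutation.

No further cassette testing is needed before the twenty colonies are screened.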